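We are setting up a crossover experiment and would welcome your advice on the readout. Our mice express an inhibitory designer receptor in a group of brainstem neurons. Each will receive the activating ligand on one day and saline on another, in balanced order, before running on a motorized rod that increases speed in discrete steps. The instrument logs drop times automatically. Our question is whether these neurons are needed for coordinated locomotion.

Film each run through to the drop or time limit, marking the first full passive loop around the rod and counting all loops. Split the duration at that mark, assigning loopless runs wholly to walking. Calculate each mouse's ligand-minus-saline difference for both portions.

Less initial walking fits disrupted coordination. A loss confined to the later portion, with fewer loops, suggests reduced ability or willingness to cling, provided the walking interval excludes an important deficit. Pairing cannot rescue a single endpoint: drop times blend these effects, and stopping at the first loop can conceal the second.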